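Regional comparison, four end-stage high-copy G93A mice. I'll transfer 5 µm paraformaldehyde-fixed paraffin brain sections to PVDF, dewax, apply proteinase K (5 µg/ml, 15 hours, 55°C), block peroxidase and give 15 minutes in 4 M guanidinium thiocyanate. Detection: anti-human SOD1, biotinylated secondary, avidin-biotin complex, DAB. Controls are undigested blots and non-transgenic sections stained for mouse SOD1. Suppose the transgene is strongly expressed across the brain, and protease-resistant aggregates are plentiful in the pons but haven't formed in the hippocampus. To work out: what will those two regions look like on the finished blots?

Let's start with what the antibody sees. It recognises human SOD1 whether or not it was aggregated, so both regions should stain strongly without digestion, and any contrast has to come from proteinase K.

Our main worry is that folded, metal-loaded SOD1 is itself unusually protease resistant, and these mice make a lot of it. If a sizeable fraction survived, guanidinium would expose it and the hippocampus would stain without aggregates. But we have a destabilised, partly undermetallated mutant that has been through fixation, solvents and hot wax, followed by fifteen hours of digestion at 55°C. That should remove most of the dispersed protein, although a faint residue is possible. Our non-transgenic sections check digestion only partly, since they contain much less SOD1.

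Could we lose the aggregates too? We may trim them, but plentiful resistant deposits should stay on the membrane, where guanidinium uncovers their epitopes for amplified detection.

So we expect dark brown, granular or patchy deposits in the pons and a blank or faint hippocampus, with both stained on undigested blots. If the hippocampus instead showed an even brown wash, we would suspect surviving non-aggregated SOD1 and titrate the digestion before calling it pathology.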